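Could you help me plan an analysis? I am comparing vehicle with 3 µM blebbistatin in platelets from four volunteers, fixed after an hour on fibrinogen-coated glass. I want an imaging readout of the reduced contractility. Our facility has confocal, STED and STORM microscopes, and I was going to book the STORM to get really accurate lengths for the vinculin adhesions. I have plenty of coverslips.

Measure the packing inside adhesions and bundles, because mild inhibition loosens it while adhesion length barely changes at any resolution. Use your STORM session to cluster vinculin localisations with DBSCAN, then calculate each cluster's area and localisations per area. Expect larger, sparser clusters. By STED, divide background-subtracted integrated phalloidin intensity across each bundle by its width, and measure myosin IIA cluster intensity. Expect both to fall. Process each volunteer's pair identically and compare within volunteers. The evidence is still slim and packing is indirect, so confirm the force loss on microposts.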